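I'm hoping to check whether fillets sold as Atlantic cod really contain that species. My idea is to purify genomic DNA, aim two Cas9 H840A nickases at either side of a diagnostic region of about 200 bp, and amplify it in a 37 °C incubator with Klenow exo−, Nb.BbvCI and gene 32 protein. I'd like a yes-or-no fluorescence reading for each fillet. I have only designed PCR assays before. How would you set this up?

Design each primer to run past the flap that Cas9 exposes, with a 3′ overhang whose own predicted Tm is higher than 50 °C. That requirement is known from PCR fragments and human and soybean DNA, and I would follow it for fish because your chemistry is identical. Checking the whole primer, as you would for PCR, can let a weak overhang through. You would then get no exponential amplification, and real cod would look like a substitute.

Write down the nicking-site tail, the flap match, and then roughly 15–25 bases heading toward the other Cas9 site. Evaluate that last piece separately and extend it as needed.

After 15 minutes with guide-loaded Cas9, amplify for 90 minutes using 50 nM of each primer and 8 µM gene 32 protein. Detect the amplicon's middle with biotin- and Cy5-labeled peptide nucleic acid probes, about 100 nM each, and magnetic pull-down.

Run authentic cod, a related species, and no-Cas9 and no-template controls alongside. When only the cod control is positive, accept the positive fillets and send the negative ones for sequencing.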